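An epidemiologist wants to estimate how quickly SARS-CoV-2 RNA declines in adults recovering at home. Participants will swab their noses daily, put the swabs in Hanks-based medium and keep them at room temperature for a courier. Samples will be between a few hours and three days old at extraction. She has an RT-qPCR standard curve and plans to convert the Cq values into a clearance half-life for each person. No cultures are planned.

1. What could distort the half-lives?

Nasal RNases act while samples wait, so storage loss can resemble clearance. Enzyme added on receipt comes too late.

2. What should participants receive?

Supply tubes prefilled with 1 mL of 0.4 mg/mL proteinase K in nuclease-free water, which keeps about two weeks unrefrigerated. Within three days of swabbing, heat them unopened at 37°C, then 75°C, for 30 minutes each, and extract.

3. What needs checking first?

Evidence is sparse, so validate inactivation and confirm that virus in nasal fluid gives steady Cq values across three days.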